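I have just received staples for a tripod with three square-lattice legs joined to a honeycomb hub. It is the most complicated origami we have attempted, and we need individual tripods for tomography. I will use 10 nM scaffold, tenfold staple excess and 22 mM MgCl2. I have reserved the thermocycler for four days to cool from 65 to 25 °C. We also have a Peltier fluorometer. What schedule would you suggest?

Book the fluorometer first. Intricate designs can fold within hours over just a few degrees. Your four days would probably be spent mostly warming completed tripods, which seems to encourage clumping.

Fill a cuvette with your actual mixture. Set both monochromators to about 350 nm, correcting any offset, so that you observe scattered light. Melt at 67 °C and lower the temperature by one degree each half hour. Expect intensity to grow very roughly two- to threefold as staples bind, and disregard initial spikes from bubbles.

Square-lattice struts can fold above 60 °C, but your mixed lattice may fold in the fifties, so do not borrow a strut program.

Build the schedule from the steps where intensity jumps. Allow 10–30 minutes where it levels off promptly and an hour where it does not. Precede these with 15 minutes at 67 °C, and follow them by going straight to 4 °C.

Few designs have been examined this way, and clumps scatter too. Inspect the gel's bands and wells, then image extracted tripods. If they are unfinished, adjust the window or its holds.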